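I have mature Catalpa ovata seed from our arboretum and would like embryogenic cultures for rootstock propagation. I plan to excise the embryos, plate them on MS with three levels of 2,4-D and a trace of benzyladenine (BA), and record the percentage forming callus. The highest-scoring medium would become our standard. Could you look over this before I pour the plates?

Add media in which cytokinin dominates. In the related C. bungei, mature embryos on 2,4-D with little BA make brown callus that dies on subculture, whereas BA-rich medium gives green callus on over half the explants. That evidence is narrow and may not transfer to your species, so keep one 2,4-D treatment.

Compare it with MS containing 1.0, 1.5 or 2.0 mg/L BA, each with 0.2 mg/L naphthaleneacetic acid (NAA). Use three replicates of about 27 explants, in darkness at 25°C. At 20 days, count green, yellow and brown callus separately, because a total can favor dying tissue. Where green rates are close, choose the medium with less browning.

Keep green, compact callus even though it shows no embryos yet. Transfer it to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA under 16-hour days. Return the resulting yellow-green tissue to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Adopt a standard only once its callus has produced embryos.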